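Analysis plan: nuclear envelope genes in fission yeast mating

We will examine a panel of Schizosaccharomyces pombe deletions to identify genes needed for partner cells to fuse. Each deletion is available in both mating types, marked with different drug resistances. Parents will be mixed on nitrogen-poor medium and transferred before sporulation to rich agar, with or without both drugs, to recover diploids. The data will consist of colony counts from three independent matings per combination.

Primary outcome. Fusion will be classified by microscopy, because diploid recovery also depends on zygotes growing. Nuclei fuse early in this yeast, so an envelope defect could remove colonies without affecting cell fusion. One parent will express a cytoplasmic fluorescent protein. We will score about 100 pairs per mating and define F as the fraction sharing fluorescence divided by the wild-type fraction.

Recovery. R will be the dilution-corrected ratio of double-resistant to total colonies, divided by the same-day wild-type ratio. Pilot dilutions will set plating density, since effect sizes from other fungi may not apply. Crosses with one and two mutant parents will be analyzed separately, without assuming rescue.

Decision rules. Reproducibly low F will identify a fusion defect. Low R with normal F will be reported as suspected loss after fusion. We will estimate relative outgrowth as R/F only where pairing frequency matches wild type.

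Follow-up. Because that estimate is indirect, we will image candidates with differently colored parental nuclei and track individual zygotes for growth before attributing their loss to failed karyogamy.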